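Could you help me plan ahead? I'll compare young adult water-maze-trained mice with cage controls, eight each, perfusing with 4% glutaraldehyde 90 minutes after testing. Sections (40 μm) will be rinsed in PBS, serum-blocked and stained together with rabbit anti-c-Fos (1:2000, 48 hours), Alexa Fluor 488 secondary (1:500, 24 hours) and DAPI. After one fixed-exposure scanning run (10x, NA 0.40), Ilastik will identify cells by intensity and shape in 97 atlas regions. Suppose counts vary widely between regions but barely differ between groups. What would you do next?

Before reading that as a lack of training effect, I would ask what Ilastik was counting. Fixation with 4% glutaraldehyde produces intense, broad autofluorescence that is strong in the Alexa Fluor 488 channel, and neither PBS rinses nor serum blocking removes it. The heavy cross-linking also masks epitopes and hinders antibody penetration into 40 μm sections. You are likely to have weak c-Fos staining against bright tissue.

A classifier using intensity and shape will then miss real nuclei and accept autofluorescent cell bodies. Because background varies with cell packing and myelin content, it can generate large regional differences that are nearly identical in both groups, exactly the pattern you describe. Staining and scanning everything together makes the error consistent, but cannot recover the lost signal.

If the tissue already exists, compare fully stained and no-primary sections at the same exposure and run both through Ilastik. Similar counts would confirm that you are measuring background. Sodium borohydride quenching, antigen retrieval and a far-red secondary might rescue some signal, though recovery is uncertain after this much glutaraldehyde.

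Since you are still planning, change the fixative to 4% paraformaldehyde before perfusing either group. Pilot it with a strongly stimulated mouse and no-primary sections, and check automated counts against blind manual counts in several regions. I would draw no conclusion about training from the glutaraldehyde counts.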